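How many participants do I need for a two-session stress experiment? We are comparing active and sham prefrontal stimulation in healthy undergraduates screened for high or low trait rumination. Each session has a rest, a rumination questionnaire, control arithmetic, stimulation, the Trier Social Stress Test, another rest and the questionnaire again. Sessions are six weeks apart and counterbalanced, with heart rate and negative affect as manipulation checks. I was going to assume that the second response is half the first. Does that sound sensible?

**Best answer:** Half could be far too generous. Around 40% of high ruminators may rise reliably above the early baseline the first time, but almost none the second. Your manipulation checks won't warn you, because both can rise anyway.

1. Simulate power with about 2–5% reliable increases at session two, allowing for zero to roughly 12%. Include zero and negative mean changes.

2. Switch to parallel groups with one exposure if you can. If you have already started, prespecify a between-group comparison of session one and recalculate its power.

3. Add a questionnaire immediately before the stressor. This matters greatly, because scores can sink during the preliminaries, so a real rise may only return them to where they began. About a third of high ruminators may end session two reliably below the early baseline without that proving reversal. Keep your two existing ratings and match their rest periods, since the new one doesn't follow rest.

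4. Against both baselines, compute (post − pre) / (SD × √(2 × (1 − r))) for everyone. SD is the baseline standard deviation and r is the questionnaire's reliability. Use the same denominator across sessions. For each session and trait group, report increases above 1.96, decreases below −1.96 and unchanged cases. Noise alone gives about 2.5% per tail.

5. Compare baselines between sessions. A higher start on return would suggest that anticipation contributes to the decreases.

6. Plot raw scores by session and put treatment order in your model. An active-minus-sham difference that changes sign with order points to a session effect. If session two has near-chance increases and no mean rise against both baselines, it says little about prevention, however well you counterbalanced.

The evidence is narrow, mostly healthy young women in one laboratory, and the early dip is unconfirmed for second sessions alone. Pilot both exposures if your population, interval or stressor differs.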